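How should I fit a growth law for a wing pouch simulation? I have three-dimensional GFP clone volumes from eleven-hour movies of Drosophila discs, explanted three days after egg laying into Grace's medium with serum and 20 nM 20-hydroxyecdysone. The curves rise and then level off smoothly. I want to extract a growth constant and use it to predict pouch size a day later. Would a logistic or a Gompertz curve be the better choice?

Either curve would turn that plateau into a size limit, although the pouch keeps growing in a larva at this age. Your prediction could come out far too small. Low-ecdysone medium may support young discs poorly, and one suspect is extracellular adenosine, a proliferation inhibitor that larvae remove enzymatically.

Before fitting, collect new movies with 8.3 ng/ml adenosine deaminase present from dissection, alongside siblings given vehicle. Compare late growth and mitoses, and keep unimaged controls for phototoxicity. You need this check because neither the size of the benefit nor the best dose is established. If the enzyme extends growth, your old ceiling depended on culture conditions and should stay out of the model. Otherwise, investigate oxygen, compression and insulin signalling. Methoprene is reportedly no help.

Next, average three consecutive frames for each hourly volume and plot g = ln(V₂/V₁)/(t₂ − t₁). Where g is steady, use exponential growth with doubling time ln(2)/g. Expect very roughly eight to eleven hours per doubling. Validate your next-day prediction against freshly dissected, staged discs.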